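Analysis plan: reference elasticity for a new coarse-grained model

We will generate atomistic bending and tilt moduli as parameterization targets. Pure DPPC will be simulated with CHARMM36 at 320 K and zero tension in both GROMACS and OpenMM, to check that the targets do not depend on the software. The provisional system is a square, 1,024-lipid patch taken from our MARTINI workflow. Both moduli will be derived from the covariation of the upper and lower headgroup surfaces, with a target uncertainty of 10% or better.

Box size will be settled before production. The leaflets lose their common undulation near a wavevector qd, roughly 0.8 nm⁻¹ in CHARMM36 compared with 1.1 nm⁻¹ in MARTINI. Matching the coarse-grained number of fitting points therefore takes nearly double the lipids. Agreement between programs would not establish that the box is adequate, since both would sample the same few wavevectors.

1. We will run a CHARMM36 pilot, Fourier transform each leaflet's height field, and average over frames to obtain C(q) = Re⟨h₊(q)h₋(q)*⟩.

2. The bending modulus κ, tilt modulus κθ and qd will be fitted jointly over q < 0.9qd, using L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴].

3. We will count the distinct nonzero magnitudes q = (2π/L)√(i² + j²) in that window, with i and j integers. For N = 1,024 and a = 0.63 nm², L = √(Na/2) is about 18 nm. The anticipated cutoff near 0.74 nm⁻¹ admits only 0.35, 0.49 and 0.70 nm⁻¹. This is one short of the bare minimum of four, and additional run time cannot supply another.

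4. Fits will be repeated across time blocks and cutoffs, since even four magnitudes may give inadequate precision. We will also inspect whether κθ and qd shift together, as they could compensate for one another.

5. If the patch fails on count or stability, the first replacement will hold about 1,800 lipids, with a side near 24 nm. We anticipate roughly 5–10% uncertainty from several hundred nanoseconds and will repeat the steps above to verify the improvement.

6. If the count is adequate but the longest waves remain noisy, we will extend sampling, which may bring the uncertainty closer to 5%.

We will budget for 1,800 lipids in both programs and release targets only from a size that passes these checks.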